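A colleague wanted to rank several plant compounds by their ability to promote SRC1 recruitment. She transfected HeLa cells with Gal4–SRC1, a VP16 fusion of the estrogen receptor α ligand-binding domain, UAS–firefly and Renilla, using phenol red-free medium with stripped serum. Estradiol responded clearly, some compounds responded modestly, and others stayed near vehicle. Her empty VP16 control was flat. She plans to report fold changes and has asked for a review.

Her design is appropriate, and she can proceed. Flat wells in a two-hybrid assay deserve extra suspicion when the receptor is FXR, and possibly when it is another partner of RXR. In that setting, recruitment can go undetected unless RXR is cotransfected, even though Gal4 provides the DNA binding. A plausible reason is that the cell has too little RXR to pair with the overexpressed receptor.

Her receptor, however, is estrogen receptor α, which works as a homodimer. The fusion she transfected supplies its own partner, so there is no reason to add RXR or repeat the plates with an RXR titration.

She should calculate firefly/Renilla for each well, then divide the mean for each compound by the vehicle mean from the same transfection mix. She can rank those fold changes, showing the variation between independent transfections alongside the estradiol and empty VP16 controls. Compounds that stayed near vehicle can be described as giving no detectable SRC1 recruitment at the concentration tested.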